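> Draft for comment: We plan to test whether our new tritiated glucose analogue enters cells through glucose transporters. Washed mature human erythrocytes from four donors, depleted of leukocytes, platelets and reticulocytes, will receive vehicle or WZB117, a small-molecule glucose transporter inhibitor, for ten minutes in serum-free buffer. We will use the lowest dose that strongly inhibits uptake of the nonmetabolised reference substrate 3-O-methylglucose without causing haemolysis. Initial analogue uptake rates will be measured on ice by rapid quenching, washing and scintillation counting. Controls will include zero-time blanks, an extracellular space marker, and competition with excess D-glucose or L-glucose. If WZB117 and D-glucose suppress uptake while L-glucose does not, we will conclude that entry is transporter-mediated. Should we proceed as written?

The inference depends on WZB117 reducing uptake by blocking transport, so I want to know whether it could do so another way here. In growing cells treated for hours, it could alter metabolism, transporter expression or viability. These are mature erythrocytes treated for ten minutes, with no nuclei or ribosomes, and haemolysis is checked. I also know that human red cells are rich in GLUT1 and that WZB117 inhibits their sugar transport directly. Calibrating the dose against 3-O-methylglucose confirms that activity in this preparation, so that doubt falls away.

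Might the counts reflect phosphorylation, with D-glucose competing at hexokinase? That would trouble me in a long, warm accumulation assay. Initial rates on ice leave little room for trapping to dominate, and competition at hexokinase would not explain suppression by a transport inhibitor as well.

I wonder next about speed, because red cells equilibrate glucose within seconds when warm and can lose it again during washing. But the draft already specifies cold, initial rates and rapid quenching. Some residual efflux would mainly drain the uninhibited cells, shrinking the difference, so it is unlikely to manufacture the proposed positive result.

Could the label simply be outside the cells? Zero-time blanks and the extracellular marker account for immediate sticking and carried-over medium. Binding to GLUT1 without passage could be glucose-sensitive, but a sugar-like ligand should bind weakly and wash away, and would hardly give a steady rise above the blank. An osmotic effect of excess sugar would appear equally with L-glucose. Contaminating cells, which might contribute their own uptake routes, have been removed.

Finally, I ask whether the claim outruns the evidence. It says that entry is transporter-mediated, without asserting exclusive use of one isoform or identical behaviour in other tissues. Inhibition and stereoselective competition support that by separate routes, and four donors are reasonable for such a qualitative question.

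None of my objections survives the design, and I am confident that the stated pattern would justify the conclusion. I would proceed as written.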